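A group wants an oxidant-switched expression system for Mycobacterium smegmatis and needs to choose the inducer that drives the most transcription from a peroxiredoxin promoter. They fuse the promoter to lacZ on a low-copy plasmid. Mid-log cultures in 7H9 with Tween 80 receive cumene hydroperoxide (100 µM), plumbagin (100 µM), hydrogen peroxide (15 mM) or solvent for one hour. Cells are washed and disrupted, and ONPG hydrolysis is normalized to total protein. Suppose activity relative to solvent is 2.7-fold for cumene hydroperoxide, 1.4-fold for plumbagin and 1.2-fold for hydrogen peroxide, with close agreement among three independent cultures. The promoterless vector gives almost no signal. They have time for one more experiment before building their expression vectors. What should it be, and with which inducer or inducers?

Cumene hydroperoxide gives the most enzyme activity, and the agreement among cultures makes chance an unlikely explanation. The silent promoterless vector argues against background activity. Washing should limit direct interference with ONPG, and normalizing to protein should handle differences in cell recovery.

But the group wants to rank transcription, and lacZ reports that faithfully only when cells can translate the message and keep the enzyme active. That is a reasonable assumption with a harmless inducer. Here the inducers are oxidants, and hydrogen peroxide is present at 15 mM, 150 times the concentration of the others. Mycobacterial catalase will remove some, but the initial exposure could still stall translation or damage proteins. Plumbagin keeps generating oxidants through redox cycling, so 100 µM may also be severe.

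A strongly activated promoter in cells that can barely make protein could therefore give just 1.2-fold or 1.4-fold. Enzyme made before treatment would hold the reading near baseline, and total protein would hardly reveal the problem. Replicates would agree because they all suffered the same injury. This is only a risk, and cumene hydroperoxide may truly be best, since some peroxiredoxin promoters respond preferentially to organic peroxides.

Refining the cumene dose alone would accept the doubtful ranking, while repeating the enzyme assay alone would leave the same ambiguity. They need to see the message itself, including under gentler exposure, because a useful inducer must eventually allow protein production.

I would measure lacZ RNA by RT-qPCR with all three inducers and solvent, using the present doses and tenfold lower ones, sampled at about twenty minutes. As precautions, normalize to an RNA spike added per cell amount, and assay enzyme from the same cultures at one hour. They should build around the condition giving the most transcript while still yielding active enzyme. I am fairly sure the present ranking is unsafe to build on, though I cannot say that it will reverse.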